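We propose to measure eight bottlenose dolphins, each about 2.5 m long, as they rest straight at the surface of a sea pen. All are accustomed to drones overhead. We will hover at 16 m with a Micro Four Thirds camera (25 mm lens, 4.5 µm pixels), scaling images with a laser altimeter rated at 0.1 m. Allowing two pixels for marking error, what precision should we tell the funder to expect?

Review. Many readers will ask about disturbance, but these animals are already used to the aircraft.

My concern is that the design gains image detail by shortening the very distance on which its scale depends. Moving closer shrinks the relative error of marking while enlarging that of ranging, and it only pays if marking is the larger problem.

At 16 m, two pixels amount to just 0.2% of a dolphin. The altimeter's rating adds 0.6%, tempting you to promise about 0.7% overall. Expect roughly 2–3% instead, or 5–7 cm per measurement. The probable reason is that tilt and bad returns from water make effective height error 0.3–0.4 m, swamping both pixels and posture.

I recommend changing the height to 45 m. From 40–50 m you can expect a third to a half of the scatter, with much the same mean accuracy, although the evidence covers few animals. The best height is near √(Lfs/(kp)), where L is animal length, f focal length, s effective height error, k marking error in pixels and p pixel pitch, with lengths in metres. Taking s as 0.35 m gives 49 m for your equipment. Quote about 1% provisionally, and budget for separate hovers over a known floating target at several heights, so that you can estimate s yourselves.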